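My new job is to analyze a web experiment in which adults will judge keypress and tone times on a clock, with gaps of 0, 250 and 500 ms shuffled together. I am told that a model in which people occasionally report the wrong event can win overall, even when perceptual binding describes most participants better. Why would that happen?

A quick pooled fit could have me crediting everyone with a minority's errors. Binding models make reports at the other event very improbable, so a few such trials can dominate the summed likelihood. Roughly one person in five is best fitted by false reports, probably through mixing up the events, though plain lapses might favor that model too.

Averages won't help me, because errors and binding both move them inward. I'll inspect untrimmed trials, compare the models person by person, and report results with and without the false-report group.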